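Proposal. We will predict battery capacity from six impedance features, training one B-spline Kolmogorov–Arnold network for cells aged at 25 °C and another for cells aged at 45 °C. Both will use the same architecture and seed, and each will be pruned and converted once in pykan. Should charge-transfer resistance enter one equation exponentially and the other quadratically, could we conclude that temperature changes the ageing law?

Review. The inference rests on which function an automatic search happens to select. Over a limited range, several functions can fit almost equally well, and numerical noise may settle the contest. With spectroscopic data, pykan can return very different equations from identical runs, even when network scores agree to six decimals, probably because conversion amplifies floating-point differences. For impedance data this is only a suspicion, but the same search is involved. You could be attributing to temperature a contrast that one dataset would produce by itself.

Please measure that background variation. At each temperature, use about ten seeds and rerun at least three about six times, including the worst and any you will publish. Do so within one process and in fresh ones, verify that the networks reproduce, and keep every formula. Record the selected functions, validation accuracy and fidelity, meaning how well the equation predicts its network's outputs, expressed as R². Provisionally treat values below 0.5 as failures.

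A real difference should persist among faithful equations, within and across seeds. If the two forms trade places at one temperature, drop the claim. You could instead train both models with Chebyshev edges, which require no conversion, and compare their predicted response curves.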